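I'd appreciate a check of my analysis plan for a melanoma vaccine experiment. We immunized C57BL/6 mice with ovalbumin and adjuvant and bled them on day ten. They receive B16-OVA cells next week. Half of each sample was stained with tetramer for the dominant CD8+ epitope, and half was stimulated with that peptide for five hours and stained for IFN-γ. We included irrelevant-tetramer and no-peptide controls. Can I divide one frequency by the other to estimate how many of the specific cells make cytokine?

Your two frequencies arise from different events: tetramer must stay bound to a cell's receptors, while peptide need only trigger them during several hours of culture. In tumors, recently primed self-reactive cells can have too few receptors, or too little affinity, to stain, yet still make IFN-γ. Tetramer then makes a poor denominator.

Your cells recognize a strong foreign epitope and come from mice with no tumor yet. They should stain well, so go ahead with the division.

1. Gate live, single CD8+ T cells in both aliquots, including those that dimmed CD3 or CD8 during stimulation.
2. Subtract the irrelevant-tetramer percentage from the tetramer percentage, and the no-peptide percentage from the IFN-γ percentage.
3. For each mouse, calculate 100 × corrected IFN-γ percentage ÷ corrected tetramer percentage.
4. Present that figure with both underlying frequencies and the spread between animals.

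Call it an estimate, since the measurements come from separate aliquots. It is a reasonable summary of the response before tumor challenge, and you need no extra experiment.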